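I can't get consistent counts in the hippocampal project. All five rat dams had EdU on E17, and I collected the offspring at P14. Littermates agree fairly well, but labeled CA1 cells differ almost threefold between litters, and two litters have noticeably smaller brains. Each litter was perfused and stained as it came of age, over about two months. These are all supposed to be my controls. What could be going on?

My best bet is that the litters weren't the same developmental age at injection. CA1 neurogenesis changes quickly around E17, so mating-date errors matter. The smaller brains also suggest differences in litter size or maternal health.

- Check plug dates, injection-to-birth intervals, litter sizes and pup weights first. Odd intervals suggest mistiming, while light pups suggest undernutrition.
- Restain spare sections from every litter together with fresh ascorbate. If counts converge, it was staining drift.
- Compare fixation and sucrose times, since small brains from normal-weight pups suggest shrinkage, which distorts density.
- If one litter stays faint everywhere, suspect a misplaced injection.

Next time, use a short mating window, dose by weight at a fixed hour, cull to eight pups and stain everything together. Treat each litter as one replicate.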